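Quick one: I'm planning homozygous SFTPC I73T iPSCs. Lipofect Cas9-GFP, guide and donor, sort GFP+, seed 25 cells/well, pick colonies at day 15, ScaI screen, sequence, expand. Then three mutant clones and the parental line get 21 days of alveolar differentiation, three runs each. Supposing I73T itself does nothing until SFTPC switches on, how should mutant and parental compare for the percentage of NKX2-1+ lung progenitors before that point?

NKX2-1 comes on as foregut endoderm is specified to lung, and SFTPC is a downstream target that appears later. Progenitor yield therefore depends on the starting cells and the induction conditions, and on your assumption the mutation has no way to affect it yet.

Only the mutants go through editing, sorting and cloning, so I did wonder whether that could leave them less able to differentiate. But Cas9 expression is transient, and iPSCs normally keep their pluripotency through these steps. An occasional clone picks up an abnormality or differentiates poorly, which would show as one line standing apart from its siblings. To mimic a genotype effect, all three independently picked clones would need to shift the same way, and nothing here makes that likely.

I'd expect mutant and parental lines to give similar NKX2-1+ percentages, with no consistent difference by genotype. Lung induction can vary by tens of percentage points between runs, and clones vary too, so compare lines within each run and expect overlapping ranges across the three.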